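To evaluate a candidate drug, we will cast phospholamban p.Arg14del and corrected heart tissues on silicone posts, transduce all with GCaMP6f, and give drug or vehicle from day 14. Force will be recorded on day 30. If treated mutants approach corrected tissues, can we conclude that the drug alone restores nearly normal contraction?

Even your vehicle groups carry a label, and whatever a label does to living cells gets counted as their starting condition. A genetic line for marking fly neurons can apparently stunt their branches, so that brain after brain misrepresents their normal reach.

Here the shift flatters the drug. GCaMP6f strengthens these mutants, probably through calcium buffering, and slightly weakens controls, so much of the gap may close without any drug.

Because the sensor is itself a partial treatment, your result would describe a combination. To separate the two:

1. Prepare untransduced, empty-vector and sensor tissues of both genotypes, matching vector doses.
2. Give drug or vehicle within each arm, across independent batches.
3. Compare sensor with empty vector to estimate its contribution.
4. Claim restoration only if untransduced mutants recover.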